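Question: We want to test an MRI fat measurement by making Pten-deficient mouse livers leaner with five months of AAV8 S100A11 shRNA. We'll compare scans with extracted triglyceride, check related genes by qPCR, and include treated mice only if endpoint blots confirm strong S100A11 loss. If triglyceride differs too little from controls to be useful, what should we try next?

Best answer: Fading knockdown is the obvious suspect, but your endpoint blots would exclude it.

That leaves the relatives, which you're following only as transcripts through a long depletion. A protein can become scarce with its mRNA unchanged, and its absence may work against the change you want. More vector wouldn't necessarily help.

Chronic S100A11 knockdown can take some liver S100A10 protein with it, unseen by qPCR or a few days in culture. Some results say that S100A10 loss reduces steatosis, and others say that it worsens it. If the latter holds for you, it could be narrowing your fat range, so check locally.

Go back to the same lysates, seven or eight per group, and probe with an S100A10-specific antibody. Compare normalized protein and mRNA with the control-vector livers. If the protein is low, knock down S100A10 alone to about that level and measure triglyceride. Should fat rise, try restoring S100A10 to control levels during S100A11 knockdown, which ought to widen the difference.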